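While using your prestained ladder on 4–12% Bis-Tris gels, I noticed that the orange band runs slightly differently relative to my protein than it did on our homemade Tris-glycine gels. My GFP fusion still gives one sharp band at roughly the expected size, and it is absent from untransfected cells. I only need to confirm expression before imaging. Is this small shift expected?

Yes, that small shift is expected. The dyes attached to prestained markers affect their mobility, and the effect varies with gel pH and running buffer, so the same band can have a different apparent size on Bis-Tris and Tris-glycine gels. One sharp band of roughly the right size that is absent from untransfected cells is good confirmation of expression, so go ahead with your imaging.

When you label the blot, use the ladder's apparent sizes for Bis-Tris with your running buffer (MES or MOPS), and remember that GFP adds about 27 kDa.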